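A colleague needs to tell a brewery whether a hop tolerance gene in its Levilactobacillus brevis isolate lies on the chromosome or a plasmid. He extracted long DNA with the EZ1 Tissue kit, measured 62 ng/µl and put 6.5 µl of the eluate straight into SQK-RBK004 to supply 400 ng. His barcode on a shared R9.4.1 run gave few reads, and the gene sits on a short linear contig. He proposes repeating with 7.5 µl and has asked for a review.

The repeat should use less extract. EZ1 elution buffer reportedly interferes with rapid library preparation at more than 2 µl per reaction, with sodium azide a possible explanation. His first attempt contained over three times that amount. When long, ample DNA gives few reads, carryover is the first thing to suspect, and 7.5 µl would increase it.

He should dilute 2 µl of the existing eluate with 5.5 µl of nuclease-free water. The resulting 124 ng is essentially the 125 ng or so from which bacterial chromosomes can close, so he can proceed without purification. Because the inhibition is not firmly established, he should also barcode the original volume and a bead-cleaned aliquot to see whether the diagnosis holds.

He should not report a location yet, since a short linear contig could belong to either a chromosome or a plasmid. He should collect at least 50× coverage, reassemble, and try another assembler if Flye leaves gaps. He can answer the brewery once reads connect the gene to a resolved chromosome or plasmid.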